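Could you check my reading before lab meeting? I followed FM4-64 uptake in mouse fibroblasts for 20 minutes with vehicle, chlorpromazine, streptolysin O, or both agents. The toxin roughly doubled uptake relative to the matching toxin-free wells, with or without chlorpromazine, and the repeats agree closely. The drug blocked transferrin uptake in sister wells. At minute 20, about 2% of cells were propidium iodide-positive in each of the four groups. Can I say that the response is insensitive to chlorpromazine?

Yes, you can. Failed inhibition becomes misleading when a drug and a pore-forming toxin, each tolerated alone, injure cells together, and that calls for retesting with less toxin. Your combined wells, however, were as intact as your vehicle wells at the end of the uptake window, so added damage does not explain this result.

Go ahead with your usual comparison and report that chlorpromazine, at a concentration that blocked transferrin uptake, did not reduce stimulated uptake at this dose. The broader claim of clathrin independence would need unrelated, validated perturbations to fail across doses too.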